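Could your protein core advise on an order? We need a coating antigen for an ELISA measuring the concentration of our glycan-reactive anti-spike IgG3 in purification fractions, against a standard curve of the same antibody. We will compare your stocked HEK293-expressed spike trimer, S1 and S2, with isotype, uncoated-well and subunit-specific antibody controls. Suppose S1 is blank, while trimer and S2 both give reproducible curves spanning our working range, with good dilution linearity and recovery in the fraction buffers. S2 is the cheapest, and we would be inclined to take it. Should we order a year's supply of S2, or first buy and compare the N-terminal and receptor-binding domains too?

The coating antigen has one job here, which is to capture your antibody reproducibly so that unknowns can be read against the same antibody as a standard. On the results you describe, S2 does that across the working range. Dilution linearity and recovery address interference from the fraction buffers, while the isotype and uncoated-well controls address nonspecific sticking, a reasonable concern with IgG3.

The blank S1 might seem surprising for a glycan-reactive antibody, since S1 is heavily glycosylated. However, recognition can depend on the type, spacing and protein context of glycans, and S2 carries its own. The subunit-specific control will show whether S1 actually coated the plate. Even if it did not, the S2 curves would remain valid. The N-terminal and receptor-binding domains both lie within S1, and although the isolated domains might be glycosylated or presented differently, finding that one binds would only give you another candidate for a job already filled. That comparison belongs to epitope mapping, and your concentration measurements do not depend on it.

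Nor does the trimer's more native structure justify its price. Standards and samples meet the same surface, so a difference in affinity between antigens is absorbed by the calibration. Aggregated or damaged antibody could respond differently from the standard, but that applies to any antigen-binding ELISA, and additional domains would not resolve it. The one risk that bears on a bulk purchase is that glycosylation can vary between production batches, even in HEK293 cells. A fresh standard curve would correct for modest changes, but could not rescue a batch that had lost most of the relevant glycan.

Order the year's supply of S2, specifying the same lot you tested, and skip the two extra domains.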